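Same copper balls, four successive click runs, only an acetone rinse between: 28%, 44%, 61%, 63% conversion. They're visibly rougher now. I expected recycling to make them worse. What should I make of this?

Your balls are most likely running in, which is good news. New copper is smooth and may carry grease or an anti-tarnish coating. Milling removes that and roughens the surface, giving more area, more fine copper particles and more of the oxide that supplies Cu(I). Acetone leaves that active layer largely intact. I'd treat 61% and 63% as the same result, so they seem to have levelled off after two or three runs.

The other possibility worth checking is carryover, since rough copper can hold triazole that inflates the next conversion. Mill the rinsed balls for ten minutes with an inert solid such as sodium chloride, extract it and take an NMR with an internal standard. If there is negligible product, the improvement is real. If there is a significant amount, add two brief milling washes with a good solvent for your triazole between runs.

To confirm conditioning, premill a new set with a little silica for 30 to 60 minutes, rinse, and run it alongside the old set with the same reagents. Starting near 60% would show that wear explains the gain. If it starts low, the surface probably needs exposure to the reaction mixture, so give new sets two or three sacrificial runs. Start with cool jars, because back-to-back runs warm the equipment and can also produce a rising trend.

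Keep the acetone rinse otherwise, and avoid polishing or acid cleaning, which could undo the gain. Use only conditioned balls when comparing substrates. To get beyond 63%, try doubling the milling time first, then a measured liquid additive, such as acetonitrile at about 0.25 µL per mg.

Weigh the dry balls every few runs and retire them if they flake or crack. Some lost copper will end up in the product, so wash it with aqueous EDTA and get an ICP measurement if you plan to claim recyclability. Report all four runs, since anyone repeating the work with new balls will need to know.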